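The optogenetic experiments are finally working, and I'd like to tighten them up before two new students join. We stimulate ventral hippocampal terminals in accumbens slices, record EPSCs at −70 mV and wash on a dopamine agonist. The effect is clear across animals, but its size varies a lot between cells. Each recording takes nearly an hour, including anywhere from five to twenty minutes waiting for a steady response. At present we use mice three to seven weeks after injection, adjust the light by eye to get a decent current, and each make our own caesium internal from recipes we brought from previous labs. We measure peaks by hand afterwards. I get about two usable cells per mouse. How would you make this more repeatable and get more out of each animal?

I'd start with one shared internal, a narrower expression window and a fixed drug time, since all three could change the apparent effect. Choose one of your working recipes, freeze aliquots from a single batch (pH 7.3, about 290 mOsm), and record five to six weeks after injection. Add 100 µM spermine to the internal on the day, since polyamine washout can enlarge calcium-permeable AMPA currents even at −70 mV and mask potentiation. This may not hold in accumbens, so compare a few cells with and without it, tracking early EPSC growth and the agonist's effect.

Record from break-in, allow ten minutes, collect a five-minute baseline, then apply the agonist for ten minutes. Abandon cells whose baseline drifts over 10%, and exclude those whose series resistance exceeds 25 MΩ or changes over 20%. This standardises dialysis and saves time on poor cells.

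Measure light power under the objective and use 1 to 2 ms pulses every 20 seconds, set to give about half the maximal EPSC. Keep to one subregion and check each injection site. D1 and D2 neurons can respond differently, so identifying them with a reporter line may explain much of the remaining spread.

For yield, inject bilaterally, hemisect the slices and, if possible, share each mouse between two rigs, using fresh tissue after each application. NMDG recovery helps adult slices stay usable.

Finally, measure peaks with one script and fixed windows, interleave vehicle recordings to measure rundown, and account for mouse in the statistics. Run the script on your existing data first to see whether effect size tracks internal, expression time or baseline amplitude.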